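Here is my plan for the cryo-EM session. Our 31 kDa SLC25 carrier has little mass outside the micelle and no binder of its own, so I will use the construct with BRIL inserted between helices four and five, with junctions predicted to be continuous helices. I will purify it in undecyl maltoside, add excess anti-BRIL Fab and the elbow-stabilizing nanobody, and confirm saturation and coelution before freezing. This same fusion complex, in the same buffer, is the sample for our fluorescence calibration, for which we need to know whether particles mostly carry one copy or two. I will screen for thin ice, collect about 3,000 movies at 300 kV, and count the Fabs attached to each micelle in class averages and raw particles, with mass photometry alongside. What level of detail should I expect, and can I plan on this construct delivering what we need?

The carrier, BRIL, Fab and nanobody add up to a little over 100 kDa, most of it outside the micelle, so the particles should be easy to find in thin ice. How well they align depends on the junctions. A predicted continuous helix can still bend, and if yours do, the Fab will dominate alignment while the carrier blurs. That could cost you an atomic model. But a Fab is about 7 nm long, and telling one from two takes only about 20 Å resolution. A second Fab that wanders enough to fade from averages should still show in raw particles.

Could a dimer pass for a monomer because one BRIL is empty? You will freeze at micromolar concentrations, far above the nanomolar dissociation constant expected of such a Fab, and you are confirming saturation. Even at 90 percent occupancy, about four in five dimers would carry both Fabs. Some views will superimpose them, but 3,000 movies should supply hundreds of thousands of particles, and a strongly preferred orientation that hid one Fab would put the images at odds with mass photometry.

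That measurement has its own weakness, since it needs dilution to tens of nanomolar and empty micelles add background. However, a second copy adds over 100 kDa, which should be distinguishable despite uncertainty in bound detergent. A weak dimer could separate on dilution, but agreement between the concentrated grid sample and the dilute one would make that unlikely too.

The insertion or the detergent might also change how the carrier associates. That would matter for a claim about mitochondria, but your calibration uses this very fusion in this very buffer, so its copy number is the one you want.

Expect a clear micelle with recognizable Fab lobes, and perhaps a map at 8 to 15 Å. I am unsure of that range and would not count on resolving transmembrane helices. I am confident you can distinguish mostly one copy from mostly two, so go ahead with the construct and session as planned.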